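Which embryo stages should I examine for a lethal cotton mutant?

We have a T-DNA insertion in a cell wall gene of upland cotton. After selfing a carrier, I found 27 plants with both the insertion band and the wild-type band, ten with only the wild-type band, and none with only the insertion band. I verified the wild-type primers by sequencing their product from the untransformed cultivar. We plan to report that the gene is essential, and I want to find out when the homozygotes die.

Before dissecting anything, find out whether the homozygotes are alive among your 27 carriers. Upland cotton has A and D subgenomes. With both target alleles disrupted, your primers may switch to the homeolog and produce a convincing "wild-type" band. The untransformed cultivar cannot reveal this, because its intact target outcompetes the homeolog.

Send that band from the carriers for sequencing. At positions where A and D differ, compare each read with both references and with the genomic stretch of your junction product. Plants that consistently match the other subgenome are probably homozygous, which would undermine the lethality claim.

Confirm them using primers with additional 3' mismatches to the homeolog, which should remove their band but preserve it in hemizygotes. For publication, also test about 16 unselected selfed offspring by junction PCR. All of a homozygote's offspring will be positive, whereas a normal hemizygote has a 99% chance of producing a negative.

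If all 27 reads match the target, suspect an abnormal insertion and check both junctions. An associated deletion or rearrangement could be responsible, though this would not prove it. Get an independent allele before calling the gene essential.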